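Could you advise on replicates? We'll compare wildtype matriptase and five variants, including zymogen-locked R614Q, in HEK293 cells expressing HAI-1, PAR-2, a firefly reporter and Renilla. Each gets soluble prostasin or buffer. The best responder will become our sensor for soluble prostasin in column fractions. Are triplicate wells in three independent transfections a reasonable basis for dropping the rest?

Uneven transfection is the usual concern, but your Renilla normalization handles it.

You are presenting a normally anchored partner in free form, and preparations lacking native support can hide weaker interactions. A protein fragment purified in denaturant, for instance, can lose most binding through its weaker motif, possibly because a local fold is lost. Here, expect R614Q to stay silent, although it signals about as well as wildtype with coexpressed, anchored prostasin, probably owing to the shared membrane.

That misleads only someone who reads silence as an inability to signal at all. Your sensor must detect soluble prostasin, so a variant that needs the anchored form is rightly rejected.

Your replication is a sensible start. Divide each stimulated firefly/Renilla ratio by its buffer control, count each transfection as one replicate, and keep the construct with the strongest consistent response.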